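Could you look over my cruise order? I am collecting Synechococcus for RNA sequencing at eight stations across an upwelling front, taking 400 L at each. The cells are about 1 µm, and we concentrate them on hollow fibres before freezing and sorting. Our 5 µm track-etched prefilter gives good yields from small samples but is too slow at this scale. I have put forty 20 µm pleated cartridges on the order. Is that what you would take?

Most people would reach for 20 µm, but it can cost you roughly two cells in five. Fibrous media, even pleated, snag cells much smaller than their rating. Try 35 µm pleated polypropylene, which can equal your membrane, and let sorting remove the extra plankton.

That grade is not well established, so check before ordering. Run diluted culture through the whole rig at working flow, in replicate, with each prefilter. Divide total cells recovered by total cells supplied. Go coarser if the cartridge clearly trails the membrane, then confirm with 400 L of seawater.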